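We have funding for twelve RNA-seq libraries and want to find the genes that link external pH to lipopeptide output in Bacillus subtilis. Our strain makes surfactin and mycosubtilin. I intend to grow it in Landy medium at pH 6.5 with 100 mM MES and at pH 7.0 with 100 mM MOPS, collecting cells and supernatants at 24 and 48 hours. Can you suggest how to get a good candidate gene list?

Change the cultures before spending anything on sequencing. MES at that concentration can itself depress production, leaving severalfold less mycosubtilin than MOPS would at equal starting pH. Your gene list would mix responses to buffer with responses to acidity, and no statistical adjustment could untangle them.

First, put both groups in 100 mM MOPS with no MES. The lower group will drift a little further, so log the pH whenever you collect cells.

Second, run a pilot lasting at least three days, assaying biomass and each product morning and evening. Your present schedule could end before most surfactin appears and miss a rise and fall in mycosubtilin. Use the curves to choose two times that capture active production, matching growth phase between groups.

Third, sequence three independent cultures per pH and time. Fit pH, time and their interaction, and prioritize genes whose expression follows production per gram of biomass per hour.

Little is known about how general the suppression is, or whether a contaminant causes it. Extra pilot flasks with MES at 6.5 will check your strain without using any libraries.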